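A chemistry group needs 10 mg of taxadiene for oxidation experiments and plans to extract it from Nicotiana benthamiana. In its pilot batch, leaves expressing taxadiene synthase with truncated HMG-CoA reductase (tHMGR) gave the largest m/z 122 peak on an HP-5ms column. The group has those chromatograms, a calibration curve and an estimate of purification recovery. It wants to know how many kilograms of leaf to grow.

The leaf mass required is M = 10 mg/(rT), where r is fractional recovery and T is taxadiene content in mg/kg. Everything therefore depends on T.

The detector adds up all ions of a given mass arriving together. Here, tHMGR raises a native compound that elutes roughly 0.1 minute before taxadiene and also gives m/z 122, 107, 257 and 272. Calibrating the merged peak yields T + X, where X is that compound expressed in taxadiene equivalents. The planned harvest then delivers only 10 × T/(T + X) mg. Because X can exceed T, most of the expected product could be missing.

To obtain T, first express tHMGR without the synthase. Scan m/z 30–300 and locate the native compound by its additional ions, 218, 203, 175 and 147. Change the oven program or column until a mixture of this extract and a synthase-only extract gives two resolved peaks. Remeasure the pilot, integrating only the peak that matches taxadiene's full spectrum and requires the synthase, and calculate M from that. Until they separate, the pilot cannot set the harvest size.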